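Droplet sequencing is supposed to reveal which gene edits each cell carries. But it can undercount long deletions even when both primer sites survive, possibly because the shortened products yield too few reads. An allele can be perfectly copyable in principle and still fade from the result.

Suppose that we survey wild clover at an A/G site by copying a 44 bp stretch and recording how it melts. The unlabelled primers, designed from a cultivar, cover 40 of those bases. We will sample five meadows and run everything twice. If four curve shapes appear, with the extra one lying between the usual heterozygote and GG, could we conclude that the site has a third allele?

That conclusion assumes that the copies preserve the original proportions, although uneven recovery can make a familiar mixture look new. Like the long deletion, the A allele may be present but underrepresented, though for a different reason. The supposed novelty could be an ordinary AG plant.

A mismatch beneath a primer, even at the supposedly forgiving 5' end, can pull a heterozygote's curve toward the homozygote of the matching allele. The mismatched chromosome probably starts amplifying late. Treat the extra shape as a warning and hold those calls. Use outside primers to sequence about 500 bp from an unusual plant, a normal heterozygote and a homozygote. If a primer site varies, retire the assay.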